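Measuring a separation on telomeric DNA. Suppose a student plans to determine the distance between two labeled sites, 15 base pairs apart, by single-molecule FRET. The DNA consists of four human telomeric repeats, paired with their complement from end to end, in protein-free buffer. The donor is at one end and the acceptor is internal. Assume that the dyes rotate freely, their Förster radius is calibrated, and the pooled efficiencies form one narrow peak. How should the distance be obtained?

A single peak can conceal movement when the donor rides on a flexible tail. On a four-repeat overhang bound by human POT1, individual traces fluctuate beneath a static-looking histogram, and the largest upward swings roughly double when the acceptor moves from the junction to 4.5 base pairs inside the duplex. Here both dyes sit on a short, stiff helix with no tail, and only their separation is wanted. One label pair therefore suffices. Take the corrected peak efficiency E and the Förster radius R₀, and calculate the distance as R = R₀(1/E − 1)^(1/6).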